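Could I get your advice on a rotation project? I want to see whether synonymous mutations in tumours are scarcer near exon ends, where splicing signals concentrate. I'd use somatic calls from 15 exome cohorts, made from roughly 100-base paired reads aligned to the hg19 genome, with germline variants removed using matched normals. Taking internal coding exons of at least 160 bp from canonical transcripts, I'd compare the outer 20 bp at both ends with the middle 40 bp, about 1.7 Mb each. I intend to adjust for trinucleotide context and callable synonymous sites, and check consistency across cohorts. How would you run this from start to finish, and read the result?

Let's draw an exon and ask what could hide mutations at its ends. Could flank reads align less uniquely? We are mapping paired 100-base genomic reads, so they simply continue into the intron, which usually helps distinguish paralogues and processed pseudogenes. A false 10% deficit would need about a tenth of flank sites to be selectively unmappable and still pass our callability filter. That is implausible.

Capture depth does fall towards exon ends, but our callable-site adjustment addresses this, provided it reflects tumour and normal depth. We can confirm that by repeating the comparison with deeply covered sites and high allele fraction calls.

So we can go ahead as planned. We keep one tumour per patient, remove overlapping exons and enumerate every possible synonymous change at callable positions in our roughly 42,500 exons. Splice-region synonymous variants must stay in both the counts and the opportunities, since annotation can relabel them. We then estimate rates for each trinucleotide substitution, calculate expected counts and divide observed over expected in flanks by the same quantity in cores. We bootstrap tumours, compare cohorts and examine hypermutated tumours separately. With, say, 10,000 mutations per region, counting error gives a 95% interval of roughly plus or minus 3%.

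A ratio near 1 limits how large any depletion can be. A consistent 0.9 means synonymous mutations are about 10% scarcer near exon ends. That fits selection on splicing, though attributing it to selection over local mutation rate would need the deficit to concentrate in changes predicted to disrupt splicing.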